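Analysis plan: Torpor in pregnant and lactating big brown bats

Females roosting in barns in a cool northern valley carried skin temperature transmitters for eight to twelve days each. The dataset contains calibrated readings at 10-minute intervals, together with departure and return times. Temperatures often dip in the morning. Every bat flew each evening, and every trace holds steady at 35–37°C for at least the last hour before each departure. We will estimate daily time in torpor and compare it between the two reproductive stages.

1. We will take each bat's normal temperature from its readings just before emergence, averaged over its evenings. This reference misleads when bats stay cold for days or leave without registering warm skin, because the resulting cutoff is too low and torpor goes uncounted. Such records call for an upper percentile of all readings. Here, every departure follows a steady hour at 35–37°C, so the customary reference is sound.

2. We will subtract 3°C from that reference to obtain an individual cutoff. For example, a female averaging 36°C before emergence will have a cutoff of 33°C.

3. We will display the reference and cutoff on each trace as routine quality control, confirming that the reference runs through the evening plateaus. We will also tabulate cutoffs by reproductive stage to reveal any systematic offset.

4. We will classify any run of two or more readings below the cutoff as a torpor bout. An isolated low reading will not qualify.

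5. We will treat the interval between a bat's final return and its next emergence as one day. Because all bats flew nightly, no midnight-to-midnight days are needed. Days with over 60 minutes of missing data will be removed.

6. We will sum the minutes in all bouts for each day and compare pregnant with lactating females, accounting for repeated days from the same individual.

7. We will make the same comparison using daily minimum skin temperature, which is independent of the cutoff. We will also recalculate durations with margins of 2°C and 4°C, since the 3°C margin is a convention without physiological validation.

Our report will describe torpor as inferred from skin temperature. Skin and core values can differ by several degrees, and establishing the exact onset of torpor would require concurrent measurements of core temperature or metabolism.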